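Staining the muscle of zebrafish larvae is meant to reveal whether a steroid has made it fragile. Yet treated larvae can look intact, probably because they swim too little to tear weakened fibres. A short spell of warmth sets them swimming and exposes the damage. In general, a test of strength says little until something draws on that strength.

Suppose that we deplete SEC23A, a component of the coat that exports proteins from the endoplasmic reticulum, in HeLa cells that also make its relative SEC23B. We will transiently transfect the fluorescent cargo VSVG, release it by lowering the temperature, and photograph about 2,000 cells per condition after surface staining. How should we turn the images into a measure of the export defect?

Here too, machinery is weakened while much of it is only lightly used, and spare capacity tends to conceal such losses. Transient transfection gives most cells a modest amount of cargo, making them the resting larvae. The few bright cells are the swimmers. An overall average will lean toward the first group and may suggest that SEC23A is dispensable. Unlike the fish, though, these cells may need no added challenge, since the dish already contains a range of loads.

Expect SEC23A depletion to reduce transport by roughly 10% in low-to-medium expressers and 30% in high expressers, probably because SEC23B can manage light traffic alone. So keep healthy bright cells, and avoid saturating the camera. Calculate each cell's surface-to-total ratio after subtracting background. Call the brightest fifth of the controls high, split the rest into low and medium, and apply those boundaries to both conditions. Report the knockdown-to-control ratio of medians separately for each class.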